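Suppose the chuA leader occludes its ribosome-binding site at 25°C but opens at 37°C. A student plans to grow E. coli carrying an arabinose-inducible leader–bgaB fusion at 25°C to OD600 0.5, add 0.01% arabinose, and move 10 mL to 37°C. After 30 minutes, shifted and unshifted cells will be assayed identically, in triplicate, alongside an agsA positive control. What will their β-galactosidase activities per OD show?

Arabinose starts transcription of the fusion in both portions of the culture. At 25°C, the folded leader keeps ribosomes off most of the messages, so little enzyme accumulates. At 37°C, the ribosome-binding site becomes accessible, and 30 minutes is ample for translation, even allowing a few minutes for 10 mL to warm in a water bath. BgaB is thermostable, so the shift will not inactivate it, and identical assay conditions remove any direct effect of temperature on the measured catalysis.

Warming also speeds arabinose induction, transcription and translation regardless of the leader. This could plausibly raise activity per OD by roughly 1.5- to 2-fold, with faster growth offsetting part of the gain in the denominator. It would matter if a small increase were offered as proof of a thermometer, and the agsA control cannot measure it, since that leader also responds to heat. However, this effect acts in the same direction as the stipulated opening, so it can enlarge the difference but will not remove or reverse it. A fusion with a temperature-insensitive leader would show how much it contributes.

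The shifted cells should therefore show clearly higher β-galactosidase activity per OD than the cells kept at 25°C, probably by a few-fold as a rough estimate. The unshifted cells should give a low but detectable signal because occlusion is incomplete, and the agsA control should also rise at 37°C. The measured ratio will reflect leader opening together with a smaller general effect of warming.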